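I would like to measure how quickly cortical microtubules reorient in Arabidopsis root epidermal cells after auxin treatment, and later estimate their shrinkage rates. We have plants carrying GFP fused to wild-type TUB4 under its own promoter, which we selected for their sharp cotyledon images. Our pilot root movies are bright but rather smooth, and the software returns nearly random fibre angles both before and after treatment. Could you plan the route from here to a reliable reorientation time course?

Replace the reporter with GFP-TUB4 carrying the T166A substitution before collecting more movies. The wild-type fusion enters shoot microtubules but stays largely in the cytosol in roots, so your software is probably assigning angles to noise. Further transformants are likely to look the same, and raising expression with 35S reduces seedling growth and survival.

1. Change threonine 166 to alanine in the full-length TUB4 cDNA, counting from tubulin's own initiator methionine. This is the step that matters most, because it strongly promotes incorporation in roots.
2. Fuse GFP to the N-terminus and drive expression with about 1.5 kb of DNA upstream of the TUB4 start codon. You need no special linker or introns.
3. Screen about ten independent lines in the root epidermal zone you will film, with your present line alongside. Choose distinct filaments over a low background. Cotyledons cannot guide this choice.
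4. Draw a line across each cell and divide the number of filaments crossing it by its length. Check that GFP peaks coincide with an independent microtubule label. Antibody staining of your present line will also show whether its microtubules are there but unlabelled.
5. Compare root elongation, skewing and cell-file twisting with untransformed seedlings. The evidence that these lines grow normally is only qualitative, and a marker that causes helical growth could bias your angles.
6. Film auxin-treated and mock-treated roots at matched positions and intervals. Plot filament angle relative to the root axis against time, treating each root as a replicate.

Before reporting shrinkage rates, compare them with rates from an independent marker, since normal dynamics have not been established for T166A. If the project turns to NEK6 or tubulin phosphorylation, use another reporter as well. NEK6 phosphorylates Thr166 in vitro, so the substitution removes a candidate regulatory site.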